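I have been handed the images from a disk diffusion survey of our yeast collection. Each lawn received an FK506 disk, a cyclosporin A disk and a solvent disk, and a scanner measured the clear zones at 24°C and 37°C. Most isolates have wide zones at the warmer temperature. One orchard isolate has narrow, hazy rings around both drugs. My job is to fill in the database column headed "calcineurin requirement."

I could enter "low," but what does a narrow ring actually measure? The drug has to diffuse, enter cells, stay there and bind FKBP12 or cyclophilin A. Wide zones on related lawns tell me the disks are good. They cannot tell me whether either drug shuts down the orchard isolate's enzyme, and both could fall short together. I should expect a knockout to suffer more.

I will request two independent deletions in this isolate and in a sensitive one, ideally with the gene restored at its own locus as a control. I will compare drug-free fivefold dilutions with their parents after 48 hours at both temperatures. Each extra spot lost at 37°C represents about another fivefold reduction. Spotting the parents on drug agar alongside will show whether inhibition falls short of deletion.

Surviving mutant colonies could mislead me again, so I also need triplicate shaken cultures at both temperatures for up to 96 hours.

The evidence is too slight to convert millimeters into dependence. For now, I will enter "weak drug response, probable lower bound."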